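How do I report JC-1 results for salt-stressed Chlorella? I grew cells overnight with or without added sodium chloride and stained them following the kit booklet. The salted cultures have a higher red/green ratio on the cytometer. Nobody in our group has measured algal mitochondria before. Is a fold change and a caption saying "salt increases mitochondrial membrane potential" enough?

You can report the fold change, but that caption needs evidence that the dye responds properly in your Chlorella. In its relative Prototheca wickerhamii, CCCP can increase the ratio even though it should depolarize mitochondria. Support for that is slim, and you shouldn't assume your alga does likewise. It does show why the booklet alone cannot establish direction.

Repeat the staining with control and salted cells, each given vehicle or a range of CCCP concentrations. Keep undyed samples of both, especially because chlorophyll fluoresces red and can change under stress. Subtract those backgrounds, view red and green separately, and compute R = red/green. For each replicate, calculate R(CCCP)/R(vehicle).

That number decides what you can say. When it is well below 1, read the salt effect conventionally for the moment, and back up the caption with a second potential-sensitive probe that passes the same test. When it stays near 1 or climbs, you cannot infer either a gain or a loss of potential.

Until then, use "Salt increased the JC-1 red/green ratio; the assay has not been validated in these cells."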